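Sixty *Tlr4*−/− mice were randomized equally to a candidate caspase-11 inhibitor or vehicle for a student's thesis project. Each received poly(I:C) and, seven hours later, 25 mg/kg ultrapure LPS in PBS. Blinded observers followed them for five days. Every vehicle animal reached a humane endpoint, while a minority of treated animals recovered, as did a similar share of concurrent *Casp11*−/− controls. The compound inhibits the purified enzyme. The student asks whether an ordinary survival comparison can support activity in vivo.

A drug improves survival by interrupting something that contributes to death, so the interpretation follows from which pathways were operating. In primed mice, LPS can engage both caspase-11 and TLR4. Ambiguity arises when the animals have TLR4 and the challenge is mild enough to need it, because blocking either protein then rescues them.

Here both randomized arms lack TLR4, and the vehicle arm succumbed anyway. The challenge therefore kills without that receptor, and the compound cannot have worked by blocking it. Five days also covers the slower course expected in this genotype. The usual analysis is appropriate, with no change of dose.

Plot Kaplan–Meier curves, counting humane endpoints as events and censoring survivors on day five. Compare compound with vehicle by a two-sided log-rank test, and report final survival with confidence intervals. Partial rescue is reasonable, since even deleting caspase-11 saves only some animals at this dose.

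A convincing difference, together with the enzyme result, supports caspase-11 inhibition in vivo, although survival alone cannot exclude additional downstream effects.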